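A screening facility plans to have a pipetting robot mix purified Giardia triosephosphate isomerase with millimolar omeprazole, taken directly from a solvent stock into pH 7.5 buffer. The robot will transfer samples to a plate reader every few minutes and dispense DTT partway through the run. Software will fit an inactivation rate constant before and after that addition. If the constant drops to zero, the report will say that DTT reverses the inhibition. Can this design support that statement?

Score reversal by the activity and free thiols regained after DTT, compared with drug-free enzyme.

**1. Why is a rate constant of zero insufficient?**

It means that no more enzyme is being lost, and says nothing of repair. With unacidified omeprazole on this enzyme, DTT stops inactivation while restoring neither activity nor thiols. The software would therefore report reversal for protein that remains modified.

**2. How should the run be programmed?**

Dispense DTT to 5 mM into separate wells at about 75%, 50% and 20% residual activity. Keep sampling these beside wells without DTT and wells without drug. Have the software look for a rise above the level at addition. Expect three flat traces at different heights.

**3. What else belongs in the report?**

Include thiol counts from before and after 15 minutes with DTT. Centrifuge and desalt treated and drug-free samples alike, then read the soluble protein with 1 mM Ellman's reagent in 5% SDS. If neither thiols nor activity return, report that DTT halts inactivation without reversing it.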